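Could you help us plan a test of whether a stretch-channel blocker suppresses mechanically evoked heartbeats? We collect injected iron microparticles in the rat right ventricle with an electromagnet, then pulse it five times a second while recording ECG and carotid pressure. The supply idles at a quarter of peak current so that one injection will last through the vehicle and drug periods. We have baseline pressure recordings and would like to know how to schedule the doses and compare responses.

Set the idle current to zero and establish capture before giving any drug. Your present program will probably evoke almost nothing even with vehicle, leaving the blocker nothing to suppress. The likely stimulus is the impact of particles that have loosened between pulses, and a continuous pull prevents that loosening. Raising the peak is unlikely to compensate.

Gather the iron with constant current while injecting and for another 30–60 seconds. Then deliver square pulses at double that current for 40 ms, separated by 160 ms with no current. Confirm this at the coil with a probe. Preserve the long pause, since shortening it also largely defeats pacing.

The price is that particles escape, and you should expect capture for only several seconds to about twenty. A vehicle-then-drug sequence would therefore confuse natural fading with blockade. Randomize separate animals to drug or vehicle, dose before pacing, and compare the number of synchronized carotid beats from the first pulse onward.

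Support for these exact timings is thin, so pilot them in untreated animals and use that variability to size your groups.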